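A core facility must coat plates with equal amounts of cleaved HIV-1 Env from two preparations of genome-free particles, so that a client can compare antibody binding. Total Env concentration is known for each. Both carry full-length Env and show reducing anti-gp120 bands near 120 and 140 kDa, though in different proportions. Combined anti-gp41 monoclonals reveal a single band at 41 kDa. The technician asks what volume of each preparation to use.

Base the volumes on the lower band's share, after testing the upper band as probable gp160.

Each cleaved Env chain yields one gp120 and one gp41, while each uncleaved chain stays whole and can migrate around 140 kDa. Anti-gp120 thus gives a lower intensity L that tracks cleaved chains and an upper intensity U that tracks uncleaved ones. Anti-gp41 signal at the upper position equals precursor amount multiplied by detection efficiency. That efficiency can be almost zero even when free gp41 stains strongly, so absent signal cannot establish absent precursor.

How widely this occurs is uncertain. Check with the membrane-proximal external region antibody 2F5 at 2 µg/ml, confirming its epitope and including gp160 and Env-free controls. Slight specific reactivity in only the upper band supports precursor, as do 60 and 90 kDa products after complete PNGase F digestion.

With that assignment, unsaturated, background-corrected intensities give f ≈ L/(L + U), subject to transfer, binding and shedding differences. Then volume = desired cleaved Env/(f × total Env concentration). Assuming f = 1 would underload the two preparations unequally.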